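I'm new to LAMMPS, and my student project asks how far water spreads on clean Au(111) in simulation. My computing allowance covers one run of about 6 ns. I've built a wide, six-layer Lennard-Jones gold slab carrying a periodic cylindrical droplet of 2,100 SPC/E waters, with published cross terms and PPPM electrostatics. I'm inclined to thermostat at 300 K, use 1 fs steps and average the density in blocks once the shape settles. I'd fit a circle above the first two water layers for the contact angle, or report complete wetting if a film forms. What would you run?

Your 2,100 waters occupy about 63 cubic nanometres. If the cylinder is around 3 nm long, a 30° cap would be roughly 15 nm wide and 2 nm high, leaving plenty to fit above the first two layers, which take up about 0.6 nm. Near 10°, the cap would be only about 1.2 nm high and the fit would become unreliable. Water binds strongly to clean gold, so I think a film is the likelier outcome, although that depends on your cross terms.

Time is the closest constraint. Surface tension divided by viscosity gives a speed of tens of nanometres per nanosecond, so the initial collapse should be quick even with substantial friction. Spreading slows sharply at low angles, however, and the last nanometres could outlast your run. You would see this as continuing drift between density blocks, and could still report an upper bound on the angle. Moving to 2 fs would buy more time, but is unlikely to turn such a slow tail into a clear plateau.

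The periodic boundary could also mislead you if the edges met while the drop was still thick. At that cylinder length, though, spanning a slab 30 nm wide would leave an average depth of only 0.7 nm, or about two layers, so a wide slab should fill only under very strong wetting. Line tension matters little because your contact lines are straight, and six gold layers already exceed a typical Lennard-Jones cutoff. The missing metal polarisation limits comparison with real gold, but your question concerns the simulated surface.

I would run what you have built, at 300 K with 1 fs steps for the full 6 ns. Fit the circle if the blocks settle to a cap, and report complete wetting for this model if they show a film.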